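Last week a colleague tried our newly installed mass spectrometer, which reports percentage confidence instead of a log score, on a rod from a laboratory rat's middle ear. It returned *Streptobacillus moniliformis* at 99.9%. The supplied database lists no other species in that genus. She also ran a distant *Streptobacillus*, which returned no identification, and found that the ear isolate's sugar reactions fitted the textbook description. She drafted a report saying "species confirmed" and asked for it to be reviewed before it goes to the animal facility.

The report should be amended to "*Streptobacillus* sp.", with the presumptive species given in a comment.

A confidence percentage, like a log score, depends on the candidates available. A close sister species shares many peaks with *S. moniliformis* and, lacking its own entry, can be assigned that name confidently. The distant control was an easy organism to reject and leaves this possibility untested. The sugar reactions cannot close the gap, because biochemistry does not separate these species reliably. Nor would G+C content, the rat origin or a diagnostic 16S PCR, whose primer sites relatives may share.

If the facility needs only the genus, the amended report is enough. Otherwise, she should do the following.

First, she should obtain a nearly complete 16S sequence that covers the variable first 300 bases, and compare it with type strains. True members match at close to 100%, whereas a little over 98% is compatible with a different species.

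Second, she should align and join *groEL*, *recA* and *gyrB* sequences and infer a maximum-likelihood tree with bootstrapping. It needs type strains and several confirmed isolates, so that she can tell membership of the cluster from a position beside it. Only membership justifies the name.

Third, she should resolve any ambiguity with average nucleotide identity, calculated both ways against the type strain. If no type strain reaches the 95–96% boundary, "sp." stays.

Finally, we should add sequence-confirmed spectra to a user database, if the instrument permits, and examine both the calls and a spectral dendrogram for separation of the nearest relative.

Direct evidence of such false matches is scant, and experience differs among laboratories, so our instrument may behave differently. She should find out by repeating her control with a confirmed sister lineage.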